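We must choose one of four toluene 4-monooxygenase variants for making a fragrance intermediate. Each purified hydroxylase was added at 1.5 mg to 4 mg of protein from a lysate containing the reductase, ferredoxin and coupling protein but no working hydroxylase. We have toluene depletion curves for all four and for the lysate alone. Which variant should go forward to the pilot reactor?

The choice depends on what produces each slope. A hydroxylase turns over only when it receives electrons and binds coupling protein, so approximately:

Measured rate = background + turnover per working complex × number of working complexes.

The lysate fixes the supply of partners. At low doses, the number of working complexes grows in proportion to hydroxylase mass. Rearranging then gives:

Apparent specific activity = (measured rate − background) / mg of hydroxylase.

At high doses, that proportionality fails. Surplus hydroxylase probably spreads the partners among incomplete complexes, and the total rate can fall. Your ratio is 1.5/4, or about 0.38 mg per mg, and even 0.25 can make active enzyme look dead. These curves could therefore misrank the variants.

Start again at 0.1 × lysate protein mass, which is 0.4 mg. Test each variant at 0.1, 0.2, 0.4 and 0.8 mg with the same lysate, and choose using only the proportional region. The starting ratio rests on thin evidence from a related enzyme, so let these titrations set your range. Confirm the winner at the partner levels expected in the reactor.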